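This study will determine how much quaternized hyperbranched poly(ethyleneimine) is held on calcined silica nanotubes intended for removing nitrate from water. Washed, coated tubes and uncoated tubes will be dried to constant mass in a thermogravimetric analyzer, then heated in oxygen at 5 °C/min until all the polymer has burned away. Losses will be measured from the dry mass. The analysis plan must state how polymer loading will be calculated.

Loading will be calculated from the blank-corrected mass loss.

That calculation is suspect when the support can itself burn. Oxidized multi-walled carbon nanotubes carrying this polymer lose far more below 400 °C in oxygen than their blank and nitrogen-derived polymer content account for, probably because some tube carbon goes with the coating. Their loading is therefore estimated from nitrogen analysis.

The tubes in this study are calcined silica, which cannot burn. Burn-off will be complete, and starting from the dry mass keeps moisture out of the result, so the corrected loss measures the coating.

1. For each run, calculate percentage loss as 100 × (dry mass − final mass)/dry mass.
2. Use the same temperature interval for coated and uncoated tubes, ending on the plateau after burn-off.
3. Correct for any small loss from the silica in proportion to its share of the sample: polymer wt% = 100 × (loss_coated − loss_bare)/(100 − loss_bare).

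This thermogravimetric value will be reported as the polymer loading of each preparation.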